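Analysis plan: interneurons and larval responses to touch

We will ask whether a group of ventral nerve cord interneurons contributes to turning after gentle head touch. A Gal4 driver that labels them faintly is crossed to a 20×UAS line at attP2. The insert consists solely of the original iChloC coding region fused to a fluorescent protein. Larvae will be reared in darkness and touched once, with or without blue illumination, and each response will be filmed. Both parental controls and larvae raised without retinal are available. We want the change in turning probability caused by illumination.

Choice of line. A strong vector is a particular concern when a silencer carries added membrane-trafficking and ER-export signals. These improve surface delivery, so high expression can overshoot and disturb behaviour before illumination. Our insert has neither signal. That reason for stepping down to 5×UAS is absent, and strong expression is a sensible match for a faint driver. We will use the existing line and the standard analysis.

1. Rear experimental and parental larvae on retinal food at the same temperature and density. Raise the no-retinal group alongside them, and test all groups at the same stage.

2. Within each group, randomly assign larvae to blue light or no blue light. Use several independent crosses, and run every condition on each testing day.

3. Fix the light intensity, exposure and delay to touch beforehand. Handle the animals under dim red light, and use the same probe throughout.

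4. Score coded videos as turn or no turn, using a definition written in advance. Exclude only injured larvae and missed touches, and report the exclusions by group.

5. Report the number tested and the proportion turning in every condition, including the unlit controls, with 95% confidence intervals.

6. Calculate each group's light effect as the proportion turning with light minus the proportion turning without it. Subtract each control's light effect from that of the experimental group, which accounts for responses to blue light itself.

7. Fit a logistic regression with group, light, their interaction and testing day, allowing for clustering by cross. Test the three planned interaction contrasts with Holm's correction.

We will conclude that the neurons contribute to turning if light reduces it more in experimental larvae than in all three controls. Turning need not disappear. A null result will remain inconclusive unless we independently confirm that the neurons were inhibited.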